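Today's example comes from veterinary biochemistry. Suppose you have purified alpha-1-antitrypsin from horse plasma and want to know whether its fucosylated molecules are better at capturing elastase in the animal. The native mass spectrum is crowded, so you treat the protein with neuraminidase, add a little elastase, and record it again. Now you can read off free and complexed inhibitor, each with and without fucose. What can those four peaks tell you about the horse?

These peaks arise from molecules competing for elastase after you have removed their sugar tips, so they describe the trimmed protein. A fucose can remain attached yet stop mattering. In human M1V antitrypsin, core fucose seems to work through sialylated arms, and desialylation erases its advantage. Horse protein may behave differently, so test it. Give untreated and digested portions equal, limiting elastase doses, three times independently. Wherever peaks resolve, divide the fucosylated form's complex-to-free ratio by its non-fucosylated partner's. A value of one after digestion alone cannot rule out an effect in the animal.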